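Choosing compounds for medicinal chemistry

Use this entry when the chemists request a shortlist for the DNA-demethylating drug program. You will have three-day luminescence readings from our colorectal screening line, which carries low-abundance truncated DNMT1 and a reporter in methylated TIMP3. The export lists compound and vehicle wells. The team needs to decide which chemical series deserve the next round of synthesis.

Bright wells arise through either demethylation or loss of chromatin repression, probably because truncated DNMT1 recruits repressors poorly even where methylation persists.

1. Include EZH2 and class I HDAC inhibitor controls, because either alone can give about tenfold induction or more without demethylating.
2. Measure their treated/vehicle ratios yourself, since the evidence covers only one allele and background.
3. Counterscreen hits in UHRF1-hypomorphic cells, where histone-directed drugs act much more weakly.
4. Require methylation loss by promoter bisulfite sequencing before commissioning synthesis, because ranking by brightness could advance the wrong mechanism.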